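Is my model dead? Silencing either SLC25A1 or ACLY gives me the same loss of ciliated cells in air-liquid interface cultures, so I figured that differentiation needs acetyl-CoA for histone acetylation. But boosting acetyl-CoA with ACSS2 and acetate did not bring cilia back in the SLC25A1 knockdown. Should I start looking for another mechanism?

Not yet. You tested whether acetate can stand in for citrate. In airway progenitors, that workaround tends to cost additional ciliated cells even with plentiful acetyl-CoA. The source may matter, or excess ACSS2 may be harmful, so try it in control cells too.

For the rescue, give your SLC25A1 knockdown the citrate importer SLC13A5, which these cells largely lack. Compare importer alone against importer plus citrate, check that citrate gets in, and score cilia after three weeks. Even partial improvement, alongside your ACLY result, supports a requirement for citrate-derived acetyl-CoA.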